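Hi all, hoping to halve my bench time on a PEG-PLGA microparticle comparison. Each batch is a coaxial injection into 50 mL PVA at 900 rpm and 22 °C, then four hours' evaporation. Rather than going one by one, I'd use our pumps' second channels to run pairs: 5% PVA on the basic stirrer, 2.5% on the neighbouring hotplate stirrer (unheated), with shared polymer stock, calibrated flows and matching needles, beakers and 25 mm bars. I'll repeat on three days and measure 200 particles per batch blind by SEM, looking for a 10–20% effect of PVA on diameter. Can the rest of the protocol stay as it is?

A droplet leaving the needle has the same history on either side of the bench: shared polymer stock, calibrated flow and matching geometry. Running in pairs even removes the wait during which stock could lose solvent between batches, so the second pump channels don't trouble me.

Then it lands in the beaker and stays liquid for a while, passing repeatedly by the bar, where it can split or merge with a neighbour. Matching bars and beakers make that flow similar, provided both bars really turn at 900 rpm. But two stirrer models can deliver different speeds at the same setting, and their magnets may hold a bar differently in viscous PVA. If stirring governs breakup, diameter scales roughly with speed to the power of minus 1.2, so a 10% discrepancy could produce an effect of the size being sought.

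The droplet then spends four hours losing solvent above a running motor. Even with the heater off, a plate can warm from the electronics beneath, and the two housings will pass on that heat differently. Early warming would alter viscosity and hardening, while later warming could affect porosity and shrinkage. I don't know that these stirrers differ enough to matter. The difficulty is that every 5% particle experiences one machine and every 2.5% particle the other. Three days would reproduce any bias faithfully, and blind measurement of 200 particles would only measure it precisely.

Checking speed alone would leave temperature open, whereas swapping the formulations between machines covers both. So I would run the pairs, but make it four days, with 5% PVA on the basic stirrer for two and on the hotplate for two, in random order, leaving each pump channel with its stirrer. Take each day's ratio of mean diameters as the replicate. If both arrangements agree, pool them. If they differ, report both and use their geometric mean as the PVA estimate, which cancels a consistent proportional stirrer bias. That takes four sessions instead of six, and everything else can stay as written.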